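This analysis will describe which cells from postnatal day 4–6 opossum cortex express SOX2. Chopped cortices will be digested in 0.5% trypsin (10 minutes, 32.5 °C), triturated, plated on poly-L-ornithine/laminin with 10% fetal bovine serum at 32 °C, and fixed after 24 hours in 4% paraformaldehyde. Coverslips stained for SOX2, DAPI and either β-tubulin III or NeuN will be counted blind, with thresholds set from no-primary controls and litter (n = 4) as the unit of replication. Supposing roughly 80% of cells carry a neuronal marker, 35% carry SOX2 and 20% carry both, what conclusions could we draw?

I'll start with the arithmetic: 20% of cells carry both labels, 60% only a neuronal marker, 15% only SOX2 and 5% neither. So a quarter of the neuronal-marker cells have SOX2, and they make up over half of the SOX2 population.

Now I'll follow those cells from the animal. Opossum cortex at this age is developmentally embryonic, full of progenitors and newborn neurons. Trypsin and trituration destroy some cells, others remain in clumps, and others never attach. Losses needn't be equal across types, so the proportions could shift appreciably, but selection cannot put two proteins into one cell.

Could injury or a day in serum do that? For fresh induction to explain everything, SOX2 would have to switch on in a quarter of the neurons, or neuronal markers appear aberrantly in over half the SOX2 cells. I find that less likely than ordinary differentiation, in which SOX2 protein lingers as neuronal markers rise. That transition should be common in such young tissue, although it also continues on the coverslip, so some cells may become double-positive after plating.

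Finally, I fix, stain and count. A neighbour's β-tubulin III processes could be assigned to a SOX2 nucleus, and no-primary controls wouldn't reveal that. However, it would have to affect one cell in five, and similar overlap with nuclear NeuN would largely dispose of it.

I would conclude that these one-day cultures are predominantly neuronal and that SOX2 is present both in likely progenitors and in a substantial subset of cells with neuronal markers, most plausibly immature neurons. SOX2 alone therefore can't serve as a progenitor count here, and the overlap doesn't demonstrate stemness or dedifferentiation. I would report the percentages for the cultures, separately for each neuronal marker. Establishing the overlap and its frequency in intact cortex would take staining of age-matched sections.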